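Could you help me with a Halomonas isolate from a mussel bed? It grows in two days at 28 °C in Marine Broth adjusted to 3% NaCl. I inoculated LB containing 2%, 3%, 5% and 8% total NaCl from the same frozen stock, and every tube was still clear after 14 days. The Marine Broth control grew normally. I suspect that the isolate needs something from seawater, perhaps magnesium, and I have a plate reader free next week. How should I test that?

Go ahead with the supplement test. Suspecting a mineral is premature when a strain has been tried in LB only at the NaCl level of its marine medium. Halomonas strains often need more salt in LB, and 8% NaCl alone rescues most such low-salt failures. Your tubes already cover 8%, 2% and the matched level, with enough time and a viable inoculum, so other ingredients are the sensible next question.

1. Maintain the isolate in its Marine Broth recipe, and include that medium as the positive control.
2. Prepare LB with 10 g tryptone, 5 g yeast extract and 30 g total NaCl per litre. Leave one portion unsupplemented as the negative control.
3. To separate portions, add magnesium chloride, calcium chloride or both, at the concentrations on your Marine Broth label. Add them from sterile stocks after autoclaving, and bring all the LB portions to the same pH.
4. Wash a fresh culture in the unsupplemented LB to limit mineral carryover. Start at least three replicates per condition at OD600 0.05.
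5. Incubate at 28 °C and read until stationary phase, typically two to six days. Blank each recipe separately, since mineral precipitates can look like growth. Keep sealed companion tubes with ample headspace for 14 days before scoring a failure.
6. Record maximum OD600, and calculate growth rate as the slope of ln(OD600) against time over at least two hours of exponential growth.
7. Subculture anything that grows into the same recipe and into unsupplemented LB.

Report a magnesium requirement in this medium only if adding magnesium restores growth and the difference persists on subculture. It is still just a candidate. If neither mineral helps, examine pH and other components one at a time, and keep the isolate in Marine Broth meanwhile.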